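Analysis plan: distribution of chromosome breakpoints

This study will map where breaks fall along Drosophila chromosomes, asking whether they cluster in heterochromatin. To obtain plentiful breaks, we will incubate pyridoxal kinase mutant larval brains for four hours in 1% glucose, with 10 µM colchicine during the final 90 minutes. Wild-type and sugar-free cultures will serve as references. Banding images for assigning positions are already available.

All mapping cultures will contain 1.7 mM tyrosine from the outset. With colchicine alone, about four in ten mitotic cells in glucose-exposed mutants would keep their spindles, unlike the references, potentially leaving fewer spreads to map. Tyrosine should remove about half of this resistance, which we will verify by tubulin staining. We will avoid pyridoxal phosphate, since its better arrest comes with fewer breaks. Tyrosine has no known effect on break frequency, but the evidence is slight, so we will compare both frequency and position against glucose-exposed mutants cultured without it.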